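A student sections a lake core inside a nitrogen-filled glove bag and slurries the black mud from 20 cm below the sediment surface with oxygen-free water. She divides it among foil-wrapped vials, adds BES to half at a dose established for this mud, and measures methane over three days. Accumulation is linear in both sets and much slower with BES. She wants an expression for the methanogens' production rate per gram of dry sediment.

Begin with what changes the amount of methane in a vial.

1. Let M be production by methanogens, and let B be the net contribution of everything else, including any release of previously trapped gas. The control accumulates methane at the rate Rcontrol = M + B.

2. BES stops a fraction e of methanogenesis, leaving (1 − e)M. Allow also for extra net production, S, that it might cause through other processes. The treated rate is then RBES = (1 − e)M + B + S.

3. Subtract the second expression from the first. The background cancels, giving Rcontrol − RBES = eM − S.

4. Decide whether S belongs in this experiment. In oxygenated lake water exposed to light, BES can increase methane production many-fold. Photosynthetic bacteria are suspected, although the evidence is correlational. In such water, S could offset eM completely, and the methanogens' role would have to be established independently, for example through mcrA transcripts. Here, however, the material is buried mud, prepared without oxygen and incubated under foil. That concern does not extend to these conditions, so take S as zero.

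5. The relation reduces to the familiar Rcontrol − RBES = eM, which rearranges to M = (Rcontrol − RBES)/e. With an established dose and strong suppression, e is close to one, so M ≈ Rcontrol − RBES. Any methanogens escaping inhibition make this a slight underestimate.

6. Obtain the rates by adding headspace and dissolved methane at each time and fitting a straight line for each vial. Divide each slope by the dry mass of sediment in that vial, and average within treatments.

7. Because the vials are independent, the standard error of the difference is √(SEcontrol² + SEBES²).

The student can go ahead and subtract the two means, reporting the difference and its uncertainty as methanogenic production per gram of dry sediment.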